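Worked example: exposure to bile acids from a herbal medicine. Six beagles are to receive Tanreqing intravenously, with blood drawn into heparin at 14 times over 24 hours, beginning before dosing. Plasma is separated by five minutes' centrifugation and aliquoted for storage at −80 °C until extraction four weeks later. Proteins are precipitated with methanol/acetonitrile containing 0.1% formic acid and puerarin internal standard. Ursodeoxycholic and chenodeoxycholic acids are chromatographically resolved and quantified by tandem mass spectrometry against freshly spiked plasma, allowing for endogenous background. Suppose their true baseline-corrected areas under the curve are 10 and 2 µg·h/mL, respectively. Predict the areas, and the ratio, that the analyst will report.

I'll start with the amounts. Areas of 10 and 2 µg·h/mL over 24 hours imply average added concentrations of about 0.4 and 0.08 µg/mL, or roughly 1 and 0.2 µM. Even early peaks fifty times higher would sit well below plasma albumin, at roughly 450 µM. Organic solvent releases the bound bile acids and easily dissolves these quantities, so I see no extraction capacity running out.

My main question is whether the stored samples lose material, since freshly spiked calibrators would not share that loss. To lower an area by 15% in four weeks, the half-life at −80 °C would have to be about four months. The same loss in two hours on the bench would need a half-life of about nine hours. These are saturated steroid acids, with no ester to hydrolyse and no readily oxidised group. Their conjugation and dehydroxylation depend on liver enzymes and gut bacteria, and separated plasma has essentially none of either activity. Degradation should be far slower than those rates, and aliquoting avoids repeated thawing.

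I also wonder about puerarin, which is more polar than the bile acids and will not experience identical ion suppression. However, calibration in plasma absorbs consistent differences in recovery and response. What remains is mainly variation between plasmas, perhaps 10–15% as a rough estimate, which is small beside a fivefold difference. The two isomers are resolved and endogenous background is allowed for, so each signal should be assigned correctly.

I expect the analyst to report about 10 µg·h/mL for ursodeoxycholic acid and 2 µg·h/mL for chenodeoxycholic acid, a ratio of about 5:1, within ordinary assay and integration error.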